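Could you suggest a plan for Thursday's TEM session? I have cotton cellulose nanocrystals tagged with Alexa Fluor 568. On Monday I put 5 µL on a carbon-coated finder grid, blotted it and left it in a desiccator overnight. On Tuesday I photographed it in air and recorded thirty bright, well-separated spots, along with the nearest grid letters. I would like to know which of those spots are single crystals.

The natural first move is to load the grid as it is and navigate by its letters, and that is right here. Matching fails when fluorescence is recorded wet and the crystals then shift and clump during drying. Such samples need depositing in about 1% gelatin to hold them still. Yours had already dried when you photographed it, so your map shows their final positions.

Find each square at low magnification, confirm the pattern of neighbors, and zoom in to count the crystals at each spot. Avoid washing or staining beforehand, since rewetting could move them.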